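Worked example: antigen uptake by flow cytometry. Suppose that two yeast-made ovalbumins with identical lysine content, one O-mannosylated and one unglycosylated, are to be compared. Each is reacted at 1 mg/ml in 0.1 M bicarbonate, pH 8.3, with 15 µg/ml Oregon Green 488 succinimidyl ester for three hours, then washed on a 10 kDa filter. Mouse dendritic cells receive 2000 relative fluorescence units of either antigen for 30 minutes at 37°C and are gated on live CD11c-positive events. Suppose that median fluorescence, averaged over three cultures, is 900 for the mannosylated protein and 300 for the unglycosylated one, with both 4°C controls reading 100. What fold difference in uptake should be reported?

Because you dose by fluorescence, the first thing to consider is whether mannosylation changes labeling enough that the cells receive very different amounts of protein. Ovalbumin at 1 mg/ml is roughly 23 µM and, with about 20 lysines, supplies around 450 µM amine. The dye is roughly 30 µM, so there can be at most about 1.3 dyes per protein. Dye runs out long before lysines do, and three hours should consume most of it through coupling or hydrolysis. O-mannose sits on serine and threonine, and its hydroxyls compete poorly with amines. Shielding a few lysines might lower coupling modestly, but both proteins should carry around one dye or somewhat less, with little self-quenching.

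Equal-fluorescence dosing also largely cancels such a difference. If one protein were 20% dimmer per molecule, you would add 25% more of it, and where uptake is proportional to concentration, the cell signal would still measure the fraction of offered antigen taken up. Receptor saturation would weaken that cancellation, but even at full saturation the error would be only about the size of the labeling difference. Explaining away your result would take a severalfold disparity, which is unlikely with identical lysine content and reaction conditions.

Mannose-directed delivery into acidic endosomes could also dim the label. However, Oregon Green has a pKa near 4.7, so it stays mostly fluorescent at the pH of roughly 5.5 to 6.5 found in early and maturing endosomes. Some lysosomal quenching within 30 minutes would have only a modest effect.

Subtract the 4°C signal, which covers autofluorescence and surface binding, before taking the ratio: (900 − 100)/(300 − 100) = 4. Report fourfold greater uptake of the mannosylated ovalbumin at this dose and time. The raw threefold ratio understates the difference because it leaves background in both values.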